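Can a healthy-looking sample be missing the cells you care about? Label blood cells overnight with a perfluorocarbon imaging agent, and the share of monocytes can plunge while viability stays normal. Possibly they remain on the plastic, or possibly they hide their identifying marker. Either way, the quality of what you recovered says little about what you missed.

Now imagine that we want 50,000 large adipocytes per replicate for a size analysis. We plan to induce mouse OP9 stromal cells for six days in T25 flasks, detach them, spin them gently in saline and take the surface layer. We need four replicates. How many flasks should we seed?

Our arithmetic depends on a harvest that leaves material behind, and scaling up never corrects a step that excludes the target. Think of our pellet as that unexamined plastic. We could skim almost nothing, infer poor differentiation, and seed ten times as much in vain.

You couldn't deduce this, but six-day OP9 adipocytes pellet, including many above 35 µm. Human marrow and mouse ear cultures can give floating ones, and we don't know why they differ.

So pilot one flask. Compare top and bottom fractions with an unspun portion. Wash and keep a floating layer if you get one, but expect to sort the pellet gently by size. Then divide 50,000 by the large cells actually recovered, and round up to get flasks per replicate.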